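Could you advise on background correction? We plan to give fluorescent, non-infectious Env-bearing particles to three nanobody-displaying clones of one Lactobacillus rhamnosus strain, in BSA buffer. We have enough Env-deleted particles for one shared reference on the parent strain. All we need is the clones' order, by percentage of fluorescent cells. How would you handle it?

Your reference could be active in its own right, and subtracting an active reference makes real effects look small. Env-deleted particles can stick to these bacteria more than Env-bearing ones do, probably because producer-cell glycoproteins engage bacterial lectins. When the size of specific capture matters, 50 mM methyl-α-D-mannopyranoside lowers that background.

The sticking may well happen in your tube, but you only want an order. Taking the same number from three values cannot rearrange them, even if it pushes one below zero.

So use your ordinary buffer and subtract the shared reference as usual. Give each clone the same particle dose and 3 × 10⁷ washed cells, incubate for 4–5 hours at 4°C, wash, fix and rank them.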